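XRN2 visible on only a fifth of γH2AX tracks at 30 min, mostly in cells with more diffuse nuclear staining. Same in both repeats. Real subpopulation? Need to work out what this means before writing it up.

Possibly, but my first suspicion is detection. XRN2 is partly nucleolar, and bright nucleoli can obscure tracks and may leave less protein free to reach them.

I'd check whether nucleoli dominate the negative cells, then measure the background-subtracted ratio of track to nucleoplasm in every cell, using γH2AX as the mask and excluding nucleoli.

- If nucleoli dominate, I'd try releasing XRN2 with 40 nM actinomycin D for 1 hour before irradiation. Keep the dose selective for RNA polymerase I, since inhibiting polymerase II may impair recruitment. This needs piloting for XRN2, so confirm release, check γH2AX with drug alone and irradiate a drug-free dish. Tracks in most cells would argue against a subpopulation.
- If positives cluster by coverslip region or cell density, uneven extraction or permeabilisation is likely. I'd compare direct fixation with 2 and 5 minutes of cold CSK containing 0.5% Triton.
- If dim and bright nuclei have similar ratios, recruitment is general and I'm only seeing it in the bright ones.
- If enrichment follows γH2AX intensity, damage dose may explain it, including uneven sensitiser uptake.
- If none of these holds, I could be catching the end of a transient response or a cell cycle subset. I'd fix at 2, 5, 15 and 30 minutes and co-stain for cyclin A.

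Include an XRN2 siRNA control to confirm specificity. If it's still ambiguous, live imaging of tagged XRN2 avoids extraction altogether.

For now, I'd write that XRN2 was detectable at about 20% of tracks at 30 minutes, mainly in cells with more diffuse nuclear staining, without claiming a subpopulation.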